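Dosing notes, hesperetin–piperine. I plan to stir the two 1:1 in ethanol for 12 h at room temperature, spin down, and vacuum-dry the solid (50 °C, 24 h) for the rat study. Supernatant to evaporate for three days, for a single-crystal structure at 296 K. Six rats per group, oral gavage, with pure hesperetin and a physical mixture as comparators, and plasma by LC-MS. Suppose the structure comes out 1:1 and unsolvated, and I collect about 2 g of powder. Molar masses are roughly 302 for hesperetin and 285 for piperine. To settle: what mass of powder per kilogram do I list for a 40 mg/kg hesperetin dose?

The conversion depends on what a hesperetin molecule is packed with when the powder is weighed. On entering the ethanol, it begins exchanging between its own crystals and solution, where it meets piperine. Once the less soluble cocrystal nucleates, the molecule is drawn into that lattice and more starting material dissolves to replace it. Twelve hours of stirring, with both compounds appreciably soluble, allows ample exchange. Centrifugation leaves it in the pellet with a little mother liquor, and drying at 50 °C removes the ethanol far below either compound's melting point.

A molecule left in the supernatant has a different history, crystallising over three days, so the single crystal might not represent the powder. However, both solids come from the same liquor at the same temperature, and a long slurry favours the stable form. That the liquor also deposits a 1:1 crystal supports the same composition in the bulk. A different 1:1 polymorph would not alter the dose calculation, nor would equal amounts of unreacted ingredients. Only an imbalance matters: a 5% excess of free piperine by mass would lower the dose by about 5%, while a large error would require substantial separate crystallisation, which nothing here suggests. Comparing the powder diffraction pattern with that calculated from the structure would confirm the match.

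From the balance to the stomach, the molecule may dissolve or leave the lattice, but this affects its absorption without changing the amount administered. Hesperetin makes up 302/(302 + 285), or 51.4%, of the solid, so the required mass is 40 × 587/302.

The figure to list is about 78 mg of powder per kg, supplying 40 mg/kg hesperetin and about 38 mg/kg piperine. The same figure applies to the 1:1 molar physical mixture. Six rats of roughly 250 g need about 117 mg in total, so 2 g is ample.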